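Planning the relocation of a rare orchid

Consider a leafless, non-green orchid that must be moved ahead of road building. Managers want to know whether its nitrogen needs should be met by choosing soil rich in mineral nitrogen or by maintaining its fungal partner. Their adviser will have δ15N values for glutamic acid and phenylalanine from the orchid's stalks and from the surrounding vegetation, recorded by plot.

A hurried report would read a trophic position near 1 as mineral nutrition and recommend fertile soil. Yet wholly fungus-fed plants give that score too. Both amino acids are raised by approximately 10‰ over nearby autotrophs, and the equation subtracts one from the other.

Take each amino acid in turn and deduct the plot's autotroph mean from the fungus-free stalk value. Two excesses well outside the reference spread fit fungal supply, in whatever chemical form. Give the low score no weight, and plan the move around keeping the fungus.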